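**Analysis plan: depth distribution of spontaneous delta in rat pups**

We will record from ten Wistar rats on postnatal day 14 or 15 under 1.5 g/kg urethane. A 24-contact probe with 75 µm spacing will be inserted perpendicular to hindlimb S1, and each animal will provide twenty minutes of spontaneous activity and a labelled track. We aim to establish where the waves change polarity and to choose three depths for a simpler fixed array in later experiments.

The depth at which delta reverses is set by the dominant synaptic currents, and these mature later than layer thickness. In pups of this age, a layer VI generator produces the largest negativity, and polarity changes gradually at about 750–900 µm, in layers IV–V. Only when middle-layer sinks strengthen does the adult pattern appear, with reversal near 400 µm and a layer V peak. Copying adult coordinates would put our middle contact 350–500 µm too high, and shrinking them would add to the error. We will therefore derive the geometry from the pups themselves.

1. Signals will be referenced to a neck wire, since a local reference would displace the landmarks. All depths will be measured from the pia.
2. Delta power at each contact will be the mean squared voltage after filtering at 0.5–3 Hz.
3. A power trough will count as the reversal only if concurrent waves are positive above it and negative below. We anticipate low amplitudes and a wide minimum. Animals with barely any reversal, or with no deep peak inside the cortex, will be reported as such.
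4. Unclear cases will be examined by current source density, proportional to −[V(z+h) − 2V(z) + V(z−h)]/h², with V the voltage at depth z and h = 75 µm. We expect predominantly deep sinks.
5. Layers will be identified along the labelled tracks. Histological depths will be divided by the square root of the ratio of processed to unprocessed section area.
6. We will report the median reversal depth and its range. That median will replace the array's provisional middle depth of 850 µm. The outer contacts, estimated from anatomy at 200 µm (layer II) and 1,500–1,600 µm (layer VI), will be checked against our profiles.

Existing evidence for these depths is limited. We will repeat the calibration before changing age, cortical area or anaesthetic state.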